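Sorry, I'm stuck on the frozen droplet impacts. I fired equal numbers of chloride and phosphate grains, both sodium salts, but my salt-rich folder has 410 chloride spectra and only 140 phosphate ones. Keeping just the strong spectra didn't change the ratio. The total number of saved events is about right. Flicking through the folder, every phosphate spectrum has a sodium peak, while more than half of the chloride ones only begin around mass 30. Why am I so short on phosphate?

Your missing phosphate spectra were probably saved but sorted elsewhere. Starting near mass 30 suggests that many records were triggered by sodium reaching the detector, which cuts off that line and everything lighter. Chloride could still be recognised from its clusters, while phosphate may only pass when sodium is present. That would explain why every surviving phosphate has it, and why selecting strong spectra didn't help.

1. Recount both salts using only impact-triggered records, identified by their trigger flag or recorded sodium line. The ratio should move towards 1:1, provided both salts trigger on impact equally often. To test the explanation, crop copies just after sodium and see which still sort as salt-rich.
2. Search the other folders, including rejects, for records starting near mass 30. Look for sodium phosphate clusters around 125, 165 and 187, using your good spectra as templates.
3. Check that the truncated chloride spectra really show 81 and 83 at roughly 3:1. If some don't, they may be mislabelled phosphate. This becomes the main suspect if those 550 are nearly all your events.
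4. Check the mass calibration in both groups, since software that assumes the first peak is sodium will shift everything. Recalibrate on the clusters, then sort everything again using only masses above 30, with the phosphate clusters added to your criteria.

For the next run, lengthen the pre-trigger recording until there's clear baseline before sodium, or trigger from the impact signal. Test with about 50 grains of each salt separately.

If the phosphate doesn't turn up, compare saved events with grains fired in those separate runs. Noise triggers could be keeping the total up while phosphate grains miss the target or fail to trigger.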